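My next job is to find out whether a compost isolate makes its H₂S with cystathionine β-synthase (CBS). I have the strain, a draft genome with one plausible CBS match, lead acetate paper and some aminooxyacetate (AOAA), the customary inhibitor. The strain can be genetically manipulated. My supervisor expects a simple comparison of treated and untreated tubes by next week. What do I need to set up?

My first thought is that paler paper means CBS and unchanged paper means something else. But I have left out darker paper, and my only evidence for the enzyme is a sequence match.

That match could be a cysteine synthase. CysK and CysM look like CBS, yet their normal job is to combine sulfide with O-acetylserine. They also use pyridoxal phosphate, and AOAA inhibits many enzymes that do. Since the paper reports only the sulfide left over after consumption and other losses, I cannot predict the direction.

*Shewanella oneidensis* MR-1 is the case to remember. Grown aerobically in LB at 30°C, it gives off more H₂S with 50 μM AOAA. It also gives off more without *cysK*, and returning the gene undoes that. I cannot assume the same of a compost organism, but I can make sure I would see it.

First, I will look at how my match is annotated. A cysteine synthase annotation would make me especially wary.

Second, I will grow tubes side by side in our regular medium, with no drug or with 50 μM as my opening concentration.

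Third, I will read the paper well before it is saturated. This matters most at the bench, because two black strips would hide an increase completely.

Fourth, I will divide each signal by cell density and repeat with fresh cultures.

Fifth, if the drug consistently gives more H₂S, I will believe it. I will delete *cysK* first, complement the deletion, and measure both strains alongside the parent. A rise that complementation reverses would tell me that the gene restrains net release, although it would not tell me what AOAA acts on.

Even paler paper would not pin production on CBS. I will promise my supervisor the direction of the drug's effect next week, and reserve time for genetics before naming any enzyme.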